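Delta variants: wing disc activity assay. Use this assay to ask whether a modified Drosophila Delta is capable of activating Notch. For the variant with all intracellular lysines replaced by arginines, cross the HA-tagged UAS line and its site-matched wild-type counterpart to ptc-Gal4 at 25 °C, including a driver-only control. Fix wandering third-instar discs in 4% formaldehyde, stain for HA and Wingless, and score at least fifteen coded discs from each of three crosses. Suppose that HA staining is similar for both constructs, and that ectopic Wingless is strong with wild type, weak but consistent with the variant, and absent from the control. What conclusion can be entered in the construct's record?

The ptc-Gal4 driver expresses Delta in a stripe along the anterior side of the anteroposterior boundary. Wingless is a Notch target normally expressed along the dorsoventral boundary of the pouch, so new Wingless along the driver stripe reports Notch activation. Its absence from driver-only discs ties the response to the transgene, while the shared insertion site and similar HA staining make lower expression an unlikely explanation for the variant's weaker effect.

Gal4 supplies much more ligand than the native gene does, which would matter for a claim that the variant can support normal development. The question here is only whether it can activate Notch, and a consistent response across three crosses answers that.

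The record can read: "Delta with all intracellular lysines replaced by arginines activates Notch in the wing disc when expressed with ptc-Gal4 at 25 °C, inducing ectopic Wingless consistently but more weakly than comparably expressed wild type. The intracellular lysines are needed for full activity in this assay, but some activity persists without them."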